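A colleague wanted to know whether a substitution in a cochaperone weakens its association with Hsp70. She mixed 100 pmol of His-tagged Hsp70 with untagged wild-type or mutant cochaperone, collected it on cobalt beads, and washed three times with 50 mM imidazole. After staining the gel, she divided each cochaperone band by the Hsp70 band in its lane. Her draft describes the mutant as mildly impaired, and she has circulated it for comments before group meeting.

**Review**

The word "mildly" is not yet supported. The calculation assumes that Hsp70 washes off equally in every tube, but a bound partner can improve retention of a His-tagged protein. The mutant's score would then be inflated by the factor (Hsp70 recovered with wild type) / (Hsp70 recovered with mutant). This need not happen with every pair, so it has to be tested here.

The most valuable addition is a tube containing Hsp70 without cochaperone. Include it in independent repeats at several cochaperone doses, with an Hsp70-free blank for each variant and dose. Keep the 100 pmol input, bead volume, washes and loaded fraction unchanged, and quantify each protein against its own standards on that gel.

Subtract the blank from recovered cochaperone, and report corrected mutant over corrected wild type at each dose. Give Hsp70 recovery its own panel. If it stays at the Hsp70-only level, the original normalization is acceptable. If it follows dose or variant, drop that normalization. Either way, check the defect by capturing biotinylated cochaperone instead.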